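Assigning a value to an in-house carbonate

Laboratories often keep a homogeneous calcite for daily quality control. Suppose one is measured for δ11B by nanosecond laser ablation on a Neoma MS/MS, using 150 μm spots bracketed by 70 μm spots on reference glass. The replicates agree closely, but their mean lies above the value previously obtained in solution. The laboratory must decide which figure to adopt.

A quick verdict would blame the solution value, reasoning that extra material in the plasma can only lower δ11B. That gets the sign wrong. Unlike older instruments, this system tends to read high when the carbonate beam is the larger one, however well replicates agree. Repeat the measurement with both beams at 70 μm and all other laser conditions alike. Equalise diameter, even if the masses removed differ. Subtract the new mean from the old to estimate your own bias, since few carbonates have been examined and no universal correction exists.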